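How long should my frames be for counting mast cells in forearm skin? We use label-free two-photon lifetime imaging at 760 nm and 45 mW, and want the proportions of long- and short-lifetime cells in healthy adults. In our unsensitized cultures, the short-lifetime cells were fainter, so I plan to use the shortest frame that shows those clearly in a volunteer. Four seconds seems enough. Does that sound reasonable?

Set your frames by the long-lifetime cells. The culture order reverses in living dermis, where short-lifetime cells are about 2.5 to 2.7 times brighter, so your plan risks undercounting the long group. Measure both groups at matched depths, hold power fixed, and use exposure = pilot time × required photons / pilot photons, with the long group's binned counts. If four seconds just suffices for bright cells, expect about eleven. Set the detection threshold for the faint cells too. The ratio comes from one instrument, so rescan some fields longer with a lower threshold. A rising long-lifetime fraction means you were missing cells.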